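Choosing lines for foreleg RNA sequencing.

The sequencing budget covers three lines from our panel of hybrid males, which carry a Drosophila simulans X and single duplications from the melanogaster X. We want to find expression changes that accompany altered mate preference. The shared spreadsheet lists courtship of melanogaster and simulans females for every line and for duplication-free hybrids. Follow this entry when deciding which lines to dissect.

A segment can shift preference while its carriers still refuse melanogaster females, so the spreadsheet's zeros cannot guide selection.

1. Retest each line, half with simulans females and half with F1 hybrid females, whose weaker deterrent cues let shifts show. Pilot first to confirm that F1 females are disfavored but sometimes courted.
2. Within each line, subtract the fraction courting simulans females from that courting F1 females. Duplication-free controls mislead because carriers generally court much less.
3. Shortlist positive differences passing Holm-corrected Fisher's exact tests, and sequence confirmed hits beside an ordinary carrier line.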